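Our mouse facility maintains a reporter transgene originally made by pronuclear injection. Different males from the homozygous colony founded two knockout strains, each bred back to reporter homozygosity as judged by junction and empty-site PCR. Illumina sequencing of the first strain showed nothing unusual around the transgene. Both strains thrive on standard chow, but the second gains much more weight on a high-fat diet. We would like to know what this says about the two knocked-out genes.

The telling detail is that different males founded the strains, while only one strain was sequenced. Random transgene integration can be accompanied by large rearrangements, and structure might also change during breeding.

Start with what the assays see. Junction PCR detects a short stretch at the transgene's edge, and empty-site PCR detects the uninterrupted chromosome. A transgenic chromosome with an adjacent duplication can give exactly the same results as one without. A homozygous colony can thus contain both, and two males can transmit different versions. Tight linkage then preserves the difference, while health on chow says little about effects on another diet. The weight gap may therefore combine the knockouts' effects with that of the flanking DNA.

Sequencing can reveal the extra DNA because reads sample every copy. Two copies give baseline depth, three give 1.5 times baseline, and four give twice baseline. That measurement must be made in each strain.

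1. Trace the pedigrees and take DNA from the animals in the feeding experiment.
2. Sequence both strains. Calculate window depth divided by the genome-wide median across several hundred kilobases on both sides of the transgene.
3. Assemble each locus separately from long reads, using split reads to establish breakpoints and orientation. Flat depth alone cannot exclude an inversion.
4. Screen both strains and the source colony for any variant by breakpoint PCR. If a fraction p of animals carry it, n random animals all lack it with probability (1 − p)^n. Detection probability is therefore 1 − (1 − p)^n, and 29 animals give about 95% when p is 0.1.
5. In segregating littermates fed the high-fat diet, test whether weight follows the knockout or the variant. Confirm the knockout effect without this reporter insertion.

This reasoning shows that the strains can differ, but gives no estimate of how often they do. The second strain's own DNA will settle this case.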